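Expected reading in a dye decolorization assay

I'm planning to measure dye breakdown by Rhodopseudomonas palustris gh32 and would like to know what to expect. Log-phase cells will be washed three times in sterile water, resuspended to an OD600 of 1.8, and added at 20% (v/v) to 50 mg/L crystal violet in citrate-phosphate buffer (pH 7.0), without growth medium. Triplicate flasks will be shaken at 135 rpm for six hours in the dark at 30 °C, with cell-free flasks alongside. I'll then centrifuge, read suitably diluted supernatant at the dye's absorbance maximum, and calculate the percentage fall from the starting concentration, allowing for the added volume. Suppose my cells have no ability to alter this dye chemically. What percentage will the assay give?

Let's start with what the spectrophotometer sees, which is dye remaining in the supernatant. Any dye that leaves with the pellet counts as lost, whether or not its chemistry has changed. Crystal violet is a cation, and at pH 7 bacterial surfaces are negatively charged, so intact dye will bind readily. Our cell-free flasks account for fading and binding to glass, but cannot account for this.

Is there enough biomass to matter? After mixing, we have about 40 mg/L dye and an OD600 of 0.36, or roughly 0.15 g/L dry cells. If we assume a rough uptake of 30–130 mg per gram, the cells remove about 5–20 mg/L. To keep the reading below 5%, they would have to bind less than about 13 mg per gram, which is low for such an effective bacterial stain. Buffer cations will compete somewhat, but six hours is ample for binding, and it needs neither growth nor living cells.

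So we should expect a substantial apparent decolorization with no breakdown at all, roughly 10–50%, together with a violet pellet. The exact figure depends on this strain's binding capacity and has to be measured. To separate the two processes, we extract the pellet with ethanol until it stops releasing dye, and add the recovered amount to that in the supernatant, using matched standards and a dye-free cell extract to correct for pigments. We also run killed cells, remembering that killing can alter binding. With no chemical change, total recovery should approach 100%.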